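Pin down an uncertain term in a model, and its error moves into the terms left loose. Today's example comes from cattle breeding. DNA-based merit scores are theoretically wholly heritable, yet can appear much less so, probably through faulty pedigrees and genotypes. Insisting that they have no residual noise should dilute their estimated genetic correlation with the real trait, so breeders are advised to estimate that noise.

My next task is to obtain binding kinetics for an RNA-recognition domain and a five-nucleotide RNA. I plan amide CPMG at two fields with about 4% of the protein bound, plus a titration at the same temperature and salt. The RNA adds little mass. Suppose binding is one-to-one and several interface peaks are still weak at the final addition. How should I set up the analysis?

The small added mass invites me to equate free and bound R2, another value granted by theory without a test. If it's wrong, the rest of the fit will bend. Exchange within the complex would be my unrecognised noise, and the bound population my correlation.

With short peptides, such exchange can raise bound R2 enough that the fit lowers the population and overstates Kd about tenfold, while getting |Δω| right. For RNA that's only a suspicion, but it would make association look too slow.

Unlike the breeders, I'll fix one quantity in return for freeing another. After checking that residual free-bound exchange can't explain the weak peaks, I'll set the population from the titration Kd and total concentrations, and float each state's R2 per residue and field. I'll also run the equal-R2 fit. If my suspicion holds, its Kd should exceed the titration's, and the fixed-population fit should put large bound R2 values at the weak interface peaks.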